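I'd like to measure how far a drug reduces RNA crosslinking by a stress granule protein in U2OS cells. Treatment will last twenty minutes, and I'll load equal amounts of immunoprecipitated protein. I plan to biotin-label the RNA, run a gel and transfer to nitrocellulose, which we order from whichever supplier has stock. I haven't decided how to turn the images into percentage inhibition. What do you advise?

A change in protein abundance would be most people's concern, but your equal loading covers that. I'm more interested in your reliance on a solid to tell two forms of one molecule apart. Supports offer abundant incidental contacts, so they can retain the form that was supposed to wash through. Analytical chemists meet this with DNA-coated beads built to recognise lead, which in dilute buffer hold metal even when the DNA has the wrong sequence.

For you, the equivalent is labelled RNA staying on the membrane without a crosslink. If it persists after treatment, complete inhibition will look partial, and switching suppliers could seem to change the drug's potency.

Nitrocellulose does leave such a remainder, although nobody has established how. Allow for about 8% of the crosslinked signal, and occasionally upwards of 20%, depending on the product. Buying one with little contaminating RNA may increase it. It generally spares eCLIP enrichment profiles, but enters your measurement directly.

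Settle on one product, and prepare irradiated and unirradiated samples for both drug and vehicle. Measure the same region in all four lanes at a single unsaturated exposure. Estimate inhibition from the UV-dependent differences, and report the unirradiated values too. If the vehicle pair differs by less than about fivefold, test a second membrane before proceeding.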